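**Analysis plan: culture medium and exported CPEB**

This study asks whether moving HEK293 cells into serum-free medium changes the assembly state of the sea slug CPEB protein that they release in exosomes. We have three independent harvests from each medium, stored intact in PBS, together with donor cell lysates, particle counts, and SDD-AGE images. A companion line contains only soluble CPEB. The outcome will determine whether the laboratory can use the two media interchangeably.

**Primary measurement.** We will compare exosomes cross-linked before lysis. SDD-AGE will serve to confirm SDS resistance, since it disrupts sensitive assemblies and blurs small oligomers.

Samples matched for CPEB will receive 0.005% fresh glutaraldehyde for 15 minutes at 37°C. Tris quenching, SDS denaturation, separation on 4–12% Bis-Tris gels, and immunoblotting of whole lanes will follow. Support for this dose is narrow, so a pilot titration will check that it reveals oligomers without linking CPEB in companion lysate.

**Essential control.** Each blot will include cross-linked companion exosomes from both media, beside companion lysate. Packaged soluble protein can yield a smear absent from lysate, so a smear alone will not be scored as aggregation. Untreated aliquots and a vesicle marker will document loading.

**Calculation.** Monomer, discrete oligomer, and larger signals will each be divided by total lane signal and compared between media, with harvest as the replicate. Subunit number will be estimated as apparent band mass divided by apparent monomer mass. These estimates are approximate, because partial linking and binding partners affect them.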